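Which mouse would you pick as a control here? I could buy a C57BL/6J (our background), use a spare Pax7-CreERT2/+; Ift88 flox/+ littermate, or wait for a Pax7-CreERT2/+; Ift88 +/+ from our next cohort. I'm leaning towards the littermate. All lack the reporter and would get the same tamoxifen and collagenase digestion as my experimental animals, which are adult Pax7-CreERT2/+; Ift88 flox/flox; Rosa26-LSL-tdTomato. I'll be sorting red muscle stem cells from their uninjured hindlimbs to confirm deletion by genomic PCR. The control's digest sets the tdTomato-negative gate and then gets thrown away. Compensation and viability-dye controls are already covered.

This digest has to show how much red-channel signal muscle cells give when they contain no tdTomato. If the sort yields a distinct red population, the alternative explanation would be autofluorescent cells passing a gate set on an unusually dim control. Background depends largely on tissue, age, treatment and digestion. The littermate matches your animals in background and age, and will receive the same tamoxifen and collagenase. The muscles are uninjured, so there is no injury-driven influx of autofluorescent macrophages to distinguish the preparations, and dead cells and spectral spillover are already covered.

If you instead saw few red cells, the control could be responsible only by pushing the gate too high. Leaky recombination could do that in an animal carrying the reporter, but the littermate has no tdTomato to express. Tamoxifen will delete its one floxed Ift88 allele in Pax7-expressing cells, and one could ask whether that changes them. Even if it subtly affected their cilia or behavior, there is no plausible route from that to background fluorescence approaching the brightness of Rosa26-driven tdTomato. Those stem cells are also a small minority of the digest used to draw the gate.

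The floxed allele would matter if this mouse supplied comparison DNA for the PCR, since it would produce a deletion band of its own, and heterozygosity might matter in a functional comparison. Its cells are discarded after gating, however, so neither issue arises. Whether the PCR shows complete or partial deletion will depend on the cells sorted from the experimental animals, and all three candidate controls should lead you to collect essentially the same cells.

Buying a C57BL/6J would add cost and an extra animal, while waiting for the next cohort would add delay, and neither would improve the gate. Use the spare Pax7-CreERT2/+; Ift88 flox/+ littermate.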